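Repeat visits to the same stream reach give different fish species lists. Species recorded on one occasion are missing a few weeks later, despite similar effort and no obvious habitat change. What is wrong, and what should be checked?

Probably nothing is wrong. A single visit rarely catches every species, and scarce or bottom-dwelling fish drop in and out of lists by chance.

Check the counts first. If the missing species were represented by one or two individuals, imperfect detection is the likely cause. If abundant species vanish, compare flow, clarity, temperature and gear settings, then consider seasonal movement. If similar species replace each other, check identifications against photographs or vouchers.

To separate missed fish from movement, block the reach and make three passes in one day. New species on later passes show that one pass is insufficient. Sample about 40 stream widths, cover every habitat and add a second gear. In wadeable warmwater streams with over 1 m of visibility, snorkeling beforehand often finds open-water minnows and bass that a small seine misses. If lists still vary, pool three closely spaced visits or use an occupancy model.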